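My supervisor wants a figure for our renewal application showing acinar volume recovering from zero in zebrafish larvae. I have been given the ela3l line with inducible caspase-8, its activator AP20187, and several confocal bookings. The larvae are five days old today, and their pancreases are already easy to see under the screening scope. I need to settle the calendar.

I should wait two days. Despite that signal, the tissue is still proliferating fast, and dosing now would leave a few percent to regrow early, probably from cells that express ela3l only after washout. My curve would never start at zero. I will use 5 µM from day seven to day nine, once division has slowed. Two to four days afterward, I will check that acinar nuclei, including EdU-labeled ones, are virtually absent. Recovery should then come after a lag, apparently from ela3l-negative progenitors, though their role is unconfirmed.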